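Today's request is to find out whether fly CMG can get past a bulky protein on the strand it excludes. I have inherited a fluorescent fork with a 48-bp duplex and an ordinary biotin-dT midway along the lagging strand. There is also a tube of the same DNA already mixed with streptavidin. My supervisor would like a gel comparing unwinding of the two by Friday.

The premixed tube could mislead me, since protein bound beforehand can halve the yield from a short fork, probably by obstructing loading. I'll load CMG onto naked DNA in ATPγS, saturate the biotin site with traptavidin, and only then supply ATP plus free biotin. A parallel lane will get traptavidin first. If only that lane drops, I'll blame loading.

Streptavidin also leaves ordinary biotin-dT in duplexes unaided, despite staying put on single strands, which could pass for eviction. Traptavidin holds longer, but I'll still verify that it survives a helicase-free biotin chase on the annealed fork.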